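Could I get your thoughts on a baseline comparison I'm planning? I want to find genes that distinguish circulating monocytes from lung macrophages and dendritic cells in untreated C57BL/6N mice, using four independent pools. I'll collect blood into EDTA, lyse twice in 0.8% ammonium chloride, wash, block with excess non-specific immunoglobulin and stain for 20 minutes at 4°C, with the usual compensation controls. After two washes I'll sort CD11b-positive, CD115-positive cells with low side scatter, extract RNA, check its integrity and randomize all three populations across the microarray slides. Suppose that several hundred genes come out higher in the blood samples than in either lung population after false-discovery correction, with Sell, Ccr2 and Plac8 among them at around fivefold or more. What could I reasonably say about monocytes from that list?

The first thing I notice is that your gate has no dump channel, and Sell is also expressed by neutrophils and lymphocytes. Could those cells be supplying your list? Neutrophils carry CD11b, but they have higher side scatter and little surface CD115. Some natural killer cells are CD11b-positive with low scatter, but they lack CD115, as do T and B cells. Requiring both markers should leave only a few strays, perhaps a few percent in an ordinary sort.

At that level, an exceptionally abundant lineage transcript might appear, but it wouldn't plausibly account for several hundred genes. Sell, Ccr2 and Plac8 are also all strongly expressed by classical monocytes themselves, so a few other cells would add very little to those signals. I'm comfortable with the gate.

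With four independent pools, randomized slides and false-discovery correction, you can call this a set of genes enriched in circulating monocytes relative to lung macrophages and dendritic cells in untreated C57BL/6N mice. Sell encodes L-selectin, which supports adhesion to endothelium, and Ccr2 supports marrow exit and recruitment, so both fit cells equipped to move into tissues. Together with Plac8, they suggest a strong contribution from the Ly6C-high subset, although your gate also collects Ly6C-low cells. I'd present the list as a baseline monocyte signature against those two lung populations, with those three genes as sensible leading markers.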